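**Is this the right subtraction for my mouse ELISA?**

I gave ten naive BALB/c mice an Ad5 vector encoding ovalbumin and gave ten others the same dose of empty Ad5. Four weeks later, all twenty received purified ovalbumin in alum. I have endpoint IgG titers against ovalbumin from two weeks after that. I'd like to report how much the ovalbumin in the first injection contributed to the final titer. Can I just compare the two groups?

**Best answer**

Yes. Take log10 of each titer, subtract the empty-vector group's mean from the primed group's mean, and calculate a two-sided 95% Welch confidence interval. Raise ten to the difference and to each limit to report a fold change. Check first that the sera reached their endpoints within your dilution series.

An empty-vector control becomes misleading when the later injection uses that same vector. Mice that have already met Ad5 usually respond poorly to an antigen that Ad5 subsequently encodes, so the control sinks and the prime looks better than it is. Labs disagree on this, and antibodies occasionally rise, so anyone giving Ad5 twice should use a buffer-first group as the main comparator and check the empty-vector group against it.

Your second injection, however, was purified protein in alum. It does not need an adenovirus to enter cells, so immunity to Ad5 has no delivery step to block. Your groups had equal vector exposure and differed in whether it encoded ovalbumin, which is exactly the contribution you asked about. Go ahead with the two groups you have.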